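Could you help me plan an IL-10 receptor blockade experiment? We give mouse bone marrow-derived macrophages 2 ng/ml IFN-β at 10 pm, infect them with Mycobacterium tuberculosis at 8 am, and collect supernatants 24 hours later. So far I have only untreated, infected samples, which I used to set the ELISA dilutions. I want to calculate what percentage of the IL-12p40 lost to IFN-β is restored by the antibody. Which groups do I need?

First add a group that receives IFN-β at infection, because your present schedule may leave no loss to restore. Simultaneous addition suppresses IL-12p40 and TNF-α, but an 8–12 hour head start tends to raise both, even though IL-10 also rises. Evidence for this reversal is limited, so check it in your cells.

1. Run no IFN-β, a 10 hour lead and simultaneous addition, each with blocking antibody or isotype control. Keep washes identical, and infect and harvest together.
2. Measure IL-12p40, TNF-α, IL-10 and IL-1β.
3. For each schedule, calculate R as treated p40 divided by p40 from infected wells given the same antibody without IFN-β. Blockade raises the baseline, so raw concentrations would exaggerate rescue.
4. Confirm across independent experiments that simultaneous addition gives an isotype R below one.
5. Only where there is suppression, calculate percentage rescue as 100 × (R with blockade − R with isotype) / (1 − R with isotype).

Expect substantial but incomplete rescue with simultaneous addition. If the overnight isotype ratio exceeds one, report it separately as enhancement.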